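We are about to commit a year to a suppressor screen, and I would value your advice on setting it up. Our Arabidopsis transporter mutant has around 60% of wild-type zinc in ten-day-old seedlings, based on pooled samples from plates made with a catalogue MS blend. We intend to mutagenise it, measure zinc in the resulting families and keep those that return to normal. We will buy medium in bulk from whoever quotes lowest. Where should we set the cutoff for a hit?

Any cutoff depends on the zinc gap surviving a change of medium, so establish that first. A commercial blend can contain citrate, which is no part of standard MS. It can diminish seedling iron and produce a zinc gap as large as yours. If your present blend has it and the next does not, unsuppressed families could score as hits, even with wild type on every plate. This is known from very little work, so test your own mutant.

1. Ask your supplier for the complete composition, including chelators.
2. Prepare standard MS from single salts, and make versions with 0, 50 and 100 µM citrate, each at pH 5.7.
3. Raise mutant and wild type on these and your current blend. Take three or more pools of about 200 seedlings each at ten days.
4. Compare zinc ratios across media and test whether genotype interacts with citrate.

If the gap needs citrate, screen on lab-made medium at a fixed, reported dose, and describe hits as suppressors of a conditional phenotype. Set the cutoff from the spread of mutant and wild-type controls on that medium.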